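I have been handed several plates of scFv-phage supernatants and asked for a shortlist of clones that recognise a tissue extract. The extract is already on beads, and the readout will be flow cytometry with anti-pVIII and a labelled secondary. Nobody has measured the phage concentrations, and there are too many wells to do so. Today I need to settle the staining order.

My instinct is to wash before the antibody, but nonspecifically stuck phage would still stain, and I could end up shortlisting good producers. Instead I'll add anti-pVIII at 1 µg/mL directly to the bead/phage mixture, shake for an hour at room temperature, and only then spin, wash and add secondary. Free phage probably mop up surplus antibody, flattening background while leaving binders visible. That mechanism is unproven and the evidence narrow, so I'll first try both orders on dilutions of scFv-free phage, alongside a known binder, and keep whichever gives steadier background.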